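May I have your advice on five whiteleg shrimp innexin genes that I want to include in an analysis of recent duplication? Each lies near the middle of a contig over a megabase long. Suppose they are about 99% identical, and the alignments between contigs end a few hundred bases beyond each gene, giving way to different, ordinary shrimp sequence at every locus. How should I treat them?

Treat all five as host paralogs. Innexin counts in whiteleg shrimp become suspect when copies sit within a much larger shared block containing viral genes, because an integrated nimavirus carries innexin look-alikes. Your long contigs already show what was repeated: only the gene, with distinct host sequence around each copy. There is therefore no viral unit to reconstruct. Align the coding sequences with other crustacean innexins, build the gene tree, estimate synonymous divergence, and carry on with your duplication analysis.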